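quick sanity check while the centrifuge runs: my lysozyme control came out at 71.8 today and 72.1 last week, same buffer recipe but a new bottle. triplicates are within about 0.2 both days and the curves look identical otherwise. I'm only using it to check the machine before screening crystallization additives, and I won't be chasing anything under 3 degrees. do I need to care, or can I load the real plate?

Load the real plate. A 0.3 °C difference between weeks is ordinary run-to-run variation, especially with a new bottle of buffer, and it's a tenth of the smallest shift you care about. With tight triplicates and unchanged curves, the machine has passed your check.

Just measure each additive's shift against no-additive wells on the same plate, with matching solvent where needed, so that any small daily offset cancels out.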